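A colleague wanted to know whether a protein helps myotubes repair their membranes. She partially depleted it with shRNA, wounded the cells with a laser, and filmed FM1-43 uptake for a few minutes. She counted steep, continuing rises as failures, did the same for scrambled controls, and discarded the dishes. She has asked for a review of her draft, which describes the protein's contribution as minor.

Most people would start by counting obvious dye failures, as she did. However, partial depletion can leave around half the cells with creeping signals or high plateaus that cannot be classified. Those cells may still die, so "minor" is premature.

She should repeat the work on gridded glass, photographing and numbering targets before wounding and revisiting them one hour afterward. Her main result should be the number of wounded cells missing divided by the total wounded, compared with scrambled controls. Every target counts, whatever its trace. Repaired, unrepaired and undetermined traces belong beside that figure.

She should also inspect fusion. Annexin knockdown, for example, can prevent it, and the remedy is to transduce about eight hours after differentiation begins.

Findings vary among laboratories, so she needs to verify that unwounded neighbors remain, that attached cells are viable, and that clear dye failures tend to vanish. Weakened adhesion or dead cells that stay attached would invalidate the count. Even a valid count cannot reveal slow but successful resealing.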